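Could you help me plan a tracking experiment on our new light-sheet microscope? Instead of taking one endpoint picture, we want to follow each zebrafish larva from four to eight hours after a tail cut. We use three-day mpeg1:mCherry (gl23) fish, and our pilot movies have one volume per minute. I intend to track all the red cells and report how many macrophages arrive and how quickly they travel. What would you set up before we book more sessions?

First, cross your fish to mpx:GFP (i114) and film offspring that have both labels. Your line also lights up some neutrophils, however sharp the images are, and your movies span their peak. Pooling all red tracks would exaggerate macrophage arrivals and, because neutrophils move faster, macrophage speed too.

Record both channels through the tail's full depth, after checking thresholds and bleed-through on siblings with one transgene. Keep the same arrival zone in every fish.

Then give each track an identity from the original planes. If red and green fill the same cytoplasm and travel together, put that cell with the green-only neutrophils. Use only the remaining red tracks for macrophage counts and speeds. A red cell that carries a green vesicle or briefly crosses a green neighbor stays a macrophage.

Near six hours, something like 15% of labeled wound cells may show both colors, whereas mpeg1:GFP with mpx:mCherry should give only a few percent. Those expectations have little independent confirmation, so plot double-positives as a fraction of all labeled cells over time. Your movies also offer a check, as double-positives should be quicker, rounder and straighter in their paths than red-only cells.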